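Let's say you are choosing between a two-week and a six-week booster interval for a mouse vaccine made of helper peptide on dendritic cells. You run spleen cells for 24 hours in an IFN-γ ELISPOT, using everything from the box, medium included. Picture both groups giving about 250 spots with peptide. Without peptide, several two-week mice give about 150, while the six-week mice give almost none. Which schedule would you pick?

Subtract and pick six weeks, and you may have discarded an equally good schedule. If the cells making those 150 spots also respond to peptide, you have just subtracted part of your answer. You would be equally hasty to announce that the early boost keeps T cells active in the mouse. A kit's medium can give this sort of background in one immunization group, however spotless the others look.

So go back to your spare cells, which you should always freeze. Take noisy mice and quiet mice, and divide each sample between the kit medium and base RPMI with no serum. Give them 24 hours, with peptide and without.

Now ask two questions. Does the background fall only in RPMI? Do the cells there still respond to peptide? Two yeses tell you that the background depends on the medium, without telling you what the cells were doing in the spleen. In that case, run both schedules in RPMI and choose your interval from those recall counts.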